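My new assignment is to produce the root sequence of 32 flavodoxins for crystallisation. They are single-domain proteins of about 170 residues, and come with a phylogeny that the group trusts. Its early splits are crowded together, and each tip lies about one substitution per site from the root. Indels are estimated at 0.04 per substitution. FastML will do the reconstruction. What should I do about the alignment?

My instinct is to give the known answer to every program that will accept it. But I'd be assuming that whatever helps a heuristic broadly also helps the small piece of its output that I keep. Those are separate claims, since a local failure disappears easily into a good average.

I'm keeping only the root, in a family that is divergent, gappy and almost star-shaped. A poor choice could leave me with respectable younger ancestors and months of crystal trials on a protein with invented loops.

I can't reason out which aligners are vulnerable, because the cause isn't known. Going by simulations, the true guide tree damages deep nodes in PAGAN and Clustal Omega, and benefits PRANK everywhere. MAFFT L-INS-i beats even guided PRANK at the root.

My primary alignment will therefore be MAFFT with `--localpair --maxiterate 1000`. Only PRANK, my cross-check, gets the group's tree as a guide. I'll trim neither, and give FastML the group's tree for both, choosing marginal reconstruction and likelihood-based indels.

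Then I'll compare the roots. Splitting homologous residues apart seems more harmful than merging unrelated ones, probably because spare columns turn into ancestral residues, so I'll hold back any candidate that is much longer than its rival or the modern flavodoxins.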